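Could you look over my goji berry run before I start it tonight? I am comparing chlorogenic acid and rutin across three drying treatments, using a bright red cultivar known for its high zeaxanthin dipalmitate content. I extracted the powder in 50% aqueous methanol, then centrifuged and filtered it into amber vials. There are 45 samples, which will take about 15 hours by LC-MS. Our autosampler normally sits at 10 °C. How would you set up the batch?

Leave the autosampler at 10 °C and run as you normally would. Cooling causes trouble when concentrated, very apolar carotenoid esters wait in the vials, where they probably crystallize and so read low. Those extracts belong at 20 °C with an antioxidant. Your aqueous methanol leaves nearly all of that pigment in the pellet, and the polar phenolics you are measuring stay dissolved when cooled, so warming offers no benefit. Randomize the treatments through the sequence, include your usual standards and blanks, and inject a pooled control periodically to follow instrument drift.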